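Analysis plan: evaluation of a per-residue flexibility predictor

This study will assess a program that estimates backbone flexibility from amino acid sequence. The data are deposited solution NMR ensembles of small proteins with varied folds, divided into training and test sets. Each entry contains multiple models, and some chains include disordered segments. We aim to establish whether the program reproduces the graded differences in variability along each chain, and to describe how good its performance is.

The primary criterion will be superiority over a secondary structure rule. Correlation with RMSD alone is inadequate because loops generally vary more than helices and strands. A loop detector could pass even after adjustment for disorder and terminal distance.

1. We will superpose models in sliding ten-residue windows to remove rigid-body motion, then average each residue's RMSD across the windows containing it.

2. The baseline will code PSIPRED predictions as helix = 1, strand = 2 and coil = 3. Observed structure will not be used, since the program cannot see it. Any comparison of the six possible orderings will use training proteins only.

3. For each test protein, we will score the program, the baseline, a disorder predictor and DynaMine, expressed as 1−S². Spearman's ρ will be calculated as the Pearson correlation of ranks, with ties averaged.

4. The deciding quantity will be d = ρ(program) − ρ(baseline). We will report median correlations, median d and a Wilcoxon signed-rank test. Success requires a positive median d with p < 0.05. A higher median correlation alone will not count. Any partial correlations will also control for secondary structure.

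5. CABSflex, run on one experimental model per protein and scored identically, will provide a practical upper reference, expected near 0.7. We will report the fractions of proteins reaching 0.6 (very good) and 0.7 (excellent).

6. Strongly negative cases will be inspected for disulfides and bound cofactors. We will compare methods protein by protein and, if their strengths differ, assess a combination by cross-validation.

These thresholds rest on limited evidence from chains of roughly 50–150 residues. Longer or mostly disordered chains will be reported separately, with their own baseline and simulator scores. Conclusions will concern ranking only. Ensemble spread partly reflects sparse restraints, so amplitudes and timescales would require data such as relaxation measurements.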